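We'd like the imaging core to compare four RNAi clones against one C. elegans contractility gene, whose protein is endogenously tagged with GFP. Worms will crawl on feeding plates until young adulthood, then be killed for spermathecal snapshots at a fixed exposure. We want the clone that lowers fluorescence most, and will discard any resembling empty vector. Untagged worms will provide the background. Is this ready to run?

Discarding whatever looks normal in a snapshot can be risky, because another process may preserve the measured outcome after the intended one fails. With spermathecal occupancy, crawling possibly pushes embryos out of a weakened organ, and a real regulator can be thrown away.

For that to happen, the helper must be able to produce the thing being scored. You are scoring the tagged protein itself, and squeezing an embryo through cannot replace protein that RNAi has removed.

Please go ahead. We'll image all groups with the same settings, subtract the untagged background, and rank the four clones by spermathecal fluorescence relative to empty vector.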